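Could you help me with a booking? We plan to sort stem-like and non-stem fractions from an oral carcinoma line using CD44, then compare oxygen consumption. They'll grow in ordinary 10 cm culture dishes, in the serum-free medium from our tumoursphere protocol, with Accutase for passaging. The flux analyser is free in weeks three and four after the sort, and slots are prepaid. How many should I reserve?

Hold off paying for now. Your calendar assumes that a medium which favours a cell type in suspension will preserve it on a surface, and will support its counterpart too. Yet a medium may favour cells merely by letting their neighbours die, which guarantees neither.

Transformed mammary cells show what can happen. Attached in sphere medium, their CD44-high/CD24-low fraction can produce epithelial CD44-low/CD24-high cells inside two weeks, while the sorted non-stem fraction perishes. That is unexplained, and reports from other labs conflict, so I can only suspect it in an oral line. But by week three you might be averaging the respiration of two cell types, with nothing left to compare it against.

Spend 14 days growing both fractions attached in your medium and, alongside, in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, which can hold both mammary phenotypes for about a month. Compare survival, markers and morphology. If either keeps both fractions intact, book one slot per independent sort, and recheck the markers weekly and on each measurement day.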